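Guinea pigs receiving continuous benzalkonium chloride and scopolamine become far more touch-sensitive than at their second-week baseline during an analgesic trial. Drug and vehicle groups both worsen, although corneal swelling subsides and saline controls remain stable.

The second-week baseline was most likely taken while the corneas were partly numb. In this model, acute injury dulls sensation around day 10, and hypersensitivity emerges by about day 21 as swelling subsides, even with dosing unchanged. Worsening in both treated groups with stable saline controls points to progression of the model, rather than a drug effect or general testing drift.

The quickest check is to plot absolute thresholds against saline controls and any preinduction readings. Reduced sensitivity at week two followed by an overshoot supports this explanation, while a return to control levels is only recovery. If the animals were already hypersensitive at week two, cumulative irritation and drying are more likely. Check fluorescein staining and tear production, and reduce exposure and involve the vet if defects are growing.

For this trial, compare drug with vehicle at each time point, emphasizing day 21 onward. Baseline can serve as a covariate, but it may mostly reflect injury. Avoid percent change from baseline, since an effective analgesic could still show worsening on that measure. Credit analgesia only if thresholds are closer to normal without corneal deterioration, since injury also lowers sensitivity.

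Next time, measure before induction and then twice weekly, since timing may vary. Take the baseline at about day 21, and randomize once swelling and ulcers have largely resolved, dry eye signs persist and sensitivity exceeds that of controls. Continue both inducing agents throughout treatment. Include a positive control and test at a fixed interval after the benzalkonium dose. Don't wait for a plateau, as sensitivity tends to keep rising toward the filament's 60 mm limit. If that obscures differences, compare readings just before and after single analgesic doses, and add video scoring of eye closure.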